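In red cells infected with mature 3D7 or E8B malaria parasites (Plasmodium falciparum), knocking down the var genes, which encode the surface antigen PfEMP1, leaves about twice as much serum IgG binding as deleting SBP1, a protein that traffics PfEMP1. Both changes remove most binding. The gap is roughly 10–20% of binding to unmodified parental parasites, with sera from malaria-exposed Kenyans and Papua New Guineans. Assigning all knock-down binding to other antigens therefore gives PfEMP1 a smaller share than a knockout baseline would.

The likely explanation is leftover PfEMP1 on the knock-down, although the extra antibodies could target another antigen that is scarcer on the knockout.

Include a matched SBP1 knockout as a second baseline if you have one. Otherwise, in 3D7, use mild trypsin. With Kenyan adult sera, it lowers knock-down binding to about the knockout level. Keep the dose low, because 1 mg/mL also cleaves RIFINs, another surface antigen family. That either method removes only PfEMP1 isn't established.

Check your line by flow cytometry with a few reactive sera:

1. Incubate intact parental and knock-down infected cells, matched at the pigmented trophozoite stage, for 15 minutes at 37 °C in PBS with or without 10 µg/mL TPCK-treated trypsin. Add trypsin inhibitor and wash.
2. Stain all preparations for bound IgG using sera at 1:10, including malaria-naive controls.
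3. Subtract the geometric mean fluorescence of uninfected cells from that of infected cells, then subtract each preparation's naive mean.
4. Call the signals P for untreated parental, K for untreated knock-down, and T for trypsinized knock-down or untreated knockout.

If T is below K, report the PfEMP1 share as a range from (P − K)/P to (P − T)/P. The upper value counts the gap as PfEMP1, so test the knock-down for PfEMP1-specific surface staining or adhesion before favoring it. If trypsin lowers only parental binding, keep the untreated knock-down as a conservative baseline. If parental binding does not fall, the test is uninformative, so check the enzyme or use a knockout.

The gap isn't established in other parasite backgrounds, other populations, or phagocytosis and IgG subclass assays, so repeat the comparison there.

Parental cells alone suffice for comparing total surface IgG between groups. The untreated knock-down suffices for a minimum PfEMP1 share, provided its other antigens are unchanged. It also suffices if its binding is already at the naive level. Otherwise, run the check, and report both estimates whenever they differ.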